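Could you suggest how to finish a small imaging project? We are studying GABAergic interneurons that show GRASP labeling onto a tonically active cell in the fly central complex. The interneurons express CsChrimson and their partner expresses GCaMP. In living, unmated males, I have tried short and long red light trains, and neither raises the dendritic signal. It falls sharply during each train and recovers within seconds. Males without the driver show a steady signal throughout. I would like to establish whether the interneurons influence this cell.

Your recordings already contain a response, so I would complete the experiment in normal saline.

The case that calls for extra work is an anatomical partner whose trace does not move at all. Ongoing inhibition may then be concealing an excitatory input, and picrotoxin with CGP54626 can expose it. Your trace drops on every train, just as one would expect when a GABAergic input reaches an active cell. Those drugs would also block the very receptors that probably carry your effect.

Here is the plan.

First, keep imaging the dendrites where the GRASP label lies, using carbogenated saline. Stay with unmated males, and score any axonal regions on their own.

Second, settle on one stimulus for everybody. Four 5 s trains of 10 ms red pulses at 40 Hz, spaced 20 s apart, are a reasonable choice. Check that fluorescence has recovered before the next baseline window begins.

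Third, collect about 10-20 experimental males and a similar number without the driver. Give both groups identical illumination, and inspect the movies for movement, since a dendrite leaving the focal plane also dims.

Fourth, convert the traces to ΔF/F = (F − F0)/F0, where F0 is the average between 10 s and 0.2 s before a train. Measure the area from onset to 1 s past offset, referenced to the last prestimulus second. Preserve the sign, because the negative area is your result and a search for positive peaks would miss it.

Fifth, reduce each male to one mean value and compare the groups by Mann-Whitney test, using Holm correction if you make several comparisons.

A decrease that follows the light and is absent from controls supports the straightforward reading that these interneurons suppress the cell. Whether they do so through a single synapse remains a separate question.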